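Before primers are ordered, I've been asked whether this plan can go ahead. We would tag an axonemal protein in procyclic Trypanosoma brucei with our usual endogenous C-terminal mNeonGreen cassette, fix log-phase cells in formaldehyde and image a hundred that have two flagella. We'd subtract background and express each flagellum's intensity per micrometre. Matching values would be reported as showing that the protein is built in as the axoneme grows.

The familiar objection is that a shorter flagellum holds less signal anyway, but measuring per micrometre takes care of that.

I'm less easy about the last sentence, where a measurement on a derivative turns into a claim about the unmodified molecule. Adding a handle to something can bypass the controls on when it is used. It may then settle in its proper place ahead of time and look entirely healthy.

In our case the handle comes with a replacement 3′ untranslated region (UTR), in an organism that leans heavily on those regions to regulate expression. It might also get in the way of a partner that restrains incorporation. If our protein normally waits until the flagellum is mature, the fusion could still give matching values, and we would publish the opposite of the truth.

The plan isn't ready for that claim. C-terminal tagging can wipe out enrichment in the old flagellum while sparing axonemal localisation. That is known for just two ponticulus proteins, with the mechanism unsettled, but nothing in this design would reveal it in ours.

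I'll add primers for a separate N-terminal mNeonGreen line, leaving the native 3′ UTR in place. We'll plot each line's new-to-old ratio against new flagellum length, and claim support for incorporation during assembly if both stay near one. If they differ, we'll need an antibody on wild-type cells. Should only the C-terminal line be obtainable, our report will say that this fusion enters growing axonemes and that the native protein might still be added later.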